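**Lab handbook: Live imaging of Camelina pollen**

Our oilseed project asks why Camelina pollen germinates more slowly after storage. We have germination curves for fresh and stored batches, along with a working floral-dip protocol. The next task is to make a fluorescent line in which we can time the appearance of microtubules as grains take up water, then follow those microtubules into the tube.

Start with LAT52::mCherry-MBD, an N-terminally tagged MAP4 microtubule-binding domain, and validate it in Camelina. In Arabidopsis it labels grains and tubes, whereas EB1 fusions fail and tagged tubulins leave grains diffuse, even with native promoters and matching mutants. Results differ among labs and may not transfer between species, so complete every check.

1. Confirm the domain's origin before cloning, because both mammalian and Arabidopsis sources have been described.
2. Transform wild-type plants and keep moderately bright lines, because too much binding domain can bundle microtubules.
3. Require filaments in hydrated grains as well as tubes, because a marker can work in tubes alone. Breed those lines to homozygosity for consistent labelling.
4. Compare both stages with anti-β-tubulin staining of wild-type pollen, and reject excess bundling. Tubes can grow well despite disturbed microtubules, so growth cannot replace this test.
5. Measure germination, tube growth rate and seed set, since a reporter defect could be mistaken for storage damage.
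6. Apply 1.5 μM oryzalin to confirm filament identity. Arabidopsis filaments disappear in about 15 minutes, but Camelina may need different conditions.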